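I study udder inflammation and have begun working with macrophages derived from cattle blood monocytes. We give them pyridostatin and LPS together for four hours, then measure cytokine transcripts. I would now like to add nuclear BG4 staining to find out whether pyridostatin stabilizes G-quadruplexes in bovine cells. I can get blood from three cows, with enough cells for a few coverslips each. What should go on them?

BG4 staining in macrophages can lose its entire response to pyridostatin when LPS is present from the start, even while the drug holds cytokines down. Simply reproducing your transcript experiment might therefore persuade you, wrongly, that bovine cells do not respond. This behavior is known from a mouse line and may differ in cattle, so pilot four coverslips per cow: vehicle, pyridostatin, LPS plus vehicle, and both agents together.

The first two answer your question, so give them priority if cells run short. Use your cytokine assay's dose for four hours, having checked that the cells survive it in the presence of LPS.

Outline the nuclei with a DNA counterstain and record BG4 intensity under fixed imaging settings. Within each animal, divide the drug-only mean by the vehicle-only mean. A ratio above one in all three cows supports stabilization, though it does not explain the transcript changes.

Then examine the remaining pair. If the increase is missing only there, LPS interferes with the readout in your cells too, and your conclusion from the unstimulated pair stands.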